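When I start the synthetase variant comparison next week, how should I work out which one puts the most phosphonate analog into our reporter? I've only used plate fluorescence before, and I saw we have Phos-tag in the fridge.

Use fluorescence to shortlist the variants, then Phos-tag to rank them. Fluorescence measures full-length reporter whichever amino acid went in, so the brightest variant could simply be the least selective.

- Grow three colonies per variant with and without analog, or its biosynthesis pathway, alongside wild-type reporter and a no-synthetase control. Compare blank-subtracted fluorescence per OD600.
- Purify reporter from the best few, ideally by a C-terminal tag to exclude truncations, and desalt into EDTA-free Tris.
- If your bottle is Phos-tag acrylamide, cast an 8% gel with 50 µM Phos-tag and 100 µM manganese chloride for a GFP-sized reporter. Load 1 to 2 µg of boiled protein beside unmodified, phosphoserine and analog controls, and stain with Coomassie.
- Start with 100 to 120 minutes at 25 mA, even if the unmodified and phosphoserine controls co-migrate. The CH2 analog of phosphoserine can run far above both, and longer runs can blur it so you undercount it.
- Divide the upper, analog-dependent band by the lane total. That fraction gives fidelity, and multiplying it by fluorescence gives relative yield of modified protein.

Ordinary phosphoserine can also shift, so if it runs near the analog, treat an aliquot with lambda phosphatase and count only the resistant band, checking that the phosphoserine control collapses.

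Try the controls on a gel this week, since the spacing depends on the site and gel. If yours barely shifts, compare by intact mass, which is worth getting for the winner anyway.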